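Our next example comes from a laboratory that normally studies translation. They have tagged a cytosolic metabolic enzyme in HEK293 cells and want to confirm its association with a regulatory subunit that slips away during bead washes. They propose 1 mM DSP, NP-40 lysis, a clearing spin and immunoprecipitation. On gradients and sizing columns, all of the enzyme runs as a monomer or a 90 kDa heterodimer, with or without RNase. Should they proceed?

The standard treatment, 0.5–2 mM DSP, does have a weakness, which is that it can drive some baits into the pellet. That concern arises with proteins that self-associate or ride on ribosomes, where crosslinks probably join large assemblies into networks. For something like an FMRP fragment, you would start around 10 µM and explore 0.5–100 µM.

But look at the size of this enzyme. Its largest form is 90 kDa, and RNase changes nothing. It is a small soluble complex, with no large RNA-protein assembly to be tied into. Cutting the dose a hundredfold could simply leave the subunit unattached.

So yes, they should go ahead with 1 mM. They treat washed cells in PBS with fresh DSP for half an hour at room temperature, quench with 20 mM Tris, pH 7.5, for fifteen minutes, and then lyse, clear and immunoprecipitate. They include the ordinary controls, one without crosslinker and one without tagged bait, and blot for both subunits under reducing conditions.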